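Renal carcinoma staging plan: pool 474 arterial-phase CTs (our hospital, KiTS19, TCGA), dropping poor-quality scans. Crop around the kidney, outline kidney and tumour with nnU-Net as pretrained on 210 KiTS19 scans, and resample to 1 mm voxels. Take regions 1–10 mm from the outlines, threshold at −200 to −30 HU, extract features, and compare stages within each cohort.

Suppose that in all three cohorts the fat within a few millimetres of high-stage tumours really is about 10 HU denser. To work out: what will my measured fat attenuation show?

The obvious expectation is that fat close to high-stage tumours will measure about 10 HU higher in each cohort, for example −85 HU against −95 HU. CT numbers are calibrated, and averaging many voxels leaves little random noise in each patient's mean.

What could undo this is the network outlining scans from our hospital or TCGA less accurately than those from KiTS19, since the regions are only millimetres thick. To erase the difference, the outlines would have to miss the affected fat in a large share of patients. To create a false one, they would have to admit other tissue more often in one stage group.

Neither is likely on the scale needed. The network was trained on the same organ and a similar contrast phase, and poor scans are excluded. The boundary that matters is between enhancing tissue and fat, typically a step of well over 100 HU and the easiest edge to find. Errors there should mostly be around a voxel or two. If an outline falls short, the exposed tumour or kidney lies well above −30 HU and the threshold removes it. If it runs wide, some of the nearest fat is lost, which trims the difference a little. Occasional gross failures would add scatter, and any general offset at one institution largely cancels because stages are compared within cohorts.

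The expectation holds. Measured fat within a few millimetres of the tumour will be denser in high-stage cases in all three cohorts, by roughly 10 HU or slightly less. The 1 mm region will be the noisiest, since its voxels straddle the edge. The difference will shrink towards 10 mm, and in regions around the whole kidney, as unaffected fat is included.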